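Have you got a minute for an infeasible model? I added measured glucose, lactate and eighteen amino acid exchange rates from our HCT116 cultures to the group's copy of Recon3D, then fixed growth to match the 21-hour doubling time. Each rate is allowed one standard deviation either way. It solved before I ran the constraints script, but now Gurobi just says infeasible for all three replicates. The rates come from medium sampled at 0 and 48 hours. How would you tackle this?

My best bet is a unit or sign error in the constraints script, since all three replicates fail. Growth should be 0.033 per hour, and exchanges should be in mmol/gDW/h, with uptake negative. Expect glucose uptake of a few tenths to about one, with most amino acids at least tenfold lower. Check that the bounds are the signed mean minus and plus the SD, in the same units.

Check the cell normalisation too. Your cells grow almost fivefold in 48 hours, so using the final count underestimates rates about twofold. Multiply the change in amount (mmol) by the growth rate, then divide by the dry weight gained (g).

The quickest way to narrow this down is to release growth, keep the measured bounds and maximise biomass. Zero growth suggests that an essential nutrient is missing or the script closed unmeasured supplies, so check oxygen, phosphate, vitamins and the two unmeasured amino acids. Growth below 0.033 points to scaling or a limiting uptake. If it is still infeasible, look for reversed signs, such as forced secretion of an essential amino acid, or blocked outlets for CO2 and ammonium.

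If growth stays at zero and the script closed sinks and lipid uptake, test phospholipid production. Unpatched Recon3D 3.01 cannot make the generic acyl groups it needs (Rtotal, Rtotal2 and Rtotal3), which you can fix by pooling real acyl-CoAs into Rtotal-CoA and making the three CoA forms interconvertible.

If the script is right, the likely culprit is one noisy amino acid. Small depletions are hard to measure, and twenty one-SD windows will rarely all contain the true rates. Each essential amino acid's uptake must cover at least its biomass coefficient times 0.033. To locate conflicts, fix growth again, add nonnegative slack variables to both sides of each measured range, and minimise their sum, dividing each by its SD. One or two large slacks identify measurements to revisit, while many suggest a systematic error.

For the next run, I would allow two SDs and about 10% on growth, recording any further relaxations. If you can, correct against cell-free medium incubated for 48 hours, because evaporation hides uptake and spontaneous glutamine breakdown exaggerates it.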